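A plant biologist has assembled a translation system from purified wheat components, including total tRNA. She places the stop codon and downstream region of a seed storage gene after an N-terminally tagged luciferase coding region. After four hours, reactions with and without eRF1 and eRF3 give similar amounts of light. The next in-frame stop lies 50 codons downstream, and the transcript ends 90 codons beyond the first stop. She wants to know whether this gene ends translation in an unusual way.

**Question 1. Most people would first compare the light readings and conclude that this gene needs no release factors. Why is that unsafe?**

An ordinary stop codon could give the same readings. During a long incubation without competing release factors, a mismatched aminoacyl-tRNA can apparently decode the stop. The ribosome continues, and the lengthened luciferase may stay active. Termination could thus have failed with little change in brightness.

**Question 2. What should she measure, and how?**

She should measure product size. At 0.11 kDa per codon, she needs a gel resolving additions of about 5.5 and 9.9 kDa. She splits each reaction between a light assay and a blot for the tag, including an elongation factor omission to show absent synthesis.

She then looks for slower bands without release factors, surveying the whole lane because dispersed product is easily underestimated. Weak reactions should be enlarged, and tagged elongation factor removed if it disturbs migration. Next she treats a portion with RNase A. A lasting shift suggests added polypeptide, while a lost shift indicates peptidyl-tRNA, which she should seek at neutral pH beside a known stalling construct.

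Activity belongs on a linear axis. Should a slight difference matter, a pilot supplies the SD, and 16 × (SD / difference)² gives the approximate independent reactions per condition for 80% power at 5% significance.

**Question 3. What would she need before claiming independence?**

Her gene's product should remain normal in size while an ordinary stop gives shifted products in the same mixture, with that shift confirmed on another protein. She must also exclude stray factors by blotting every cell-derived component, at the amount used, for eRF1 and eRF3 beside standards diluted to about a fiftieth of the working dose.

The ordinary stop also tests whether wheat behaves this way at all. Readthrough was inferred from gel behavior in one human system, and other groups' findings vary, so she cannot assume it.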